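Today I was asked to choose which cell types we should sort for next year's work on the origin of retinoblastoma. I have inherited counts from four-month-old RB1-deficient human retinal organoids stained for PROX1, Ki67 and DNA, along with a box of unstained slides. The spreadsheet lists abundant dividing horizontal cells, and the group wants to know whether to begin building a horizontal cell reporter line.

The reporter only makes sense if those dividing cells really are horizontal cells. Tumor-like cone precursors can express PROX1 too, so this spreadsheet could look the same even if horizontal cells were dwindling. Adding ONECUT1 would not reassure me, since the precursors can transcribe that as well.

I need a cone marker read within each counted cell. I will stain the spare slides for DNA, PROX1, Ki67 and RXRγ, first confirming that RXRγ labels the tumor and spares control horizontal cells. Working through z-stacks, I will keep only PROX1+RXRγ− cells as candidates.

Double-positive cells divided by all PROX1+ cells will tell me how contaminated the count is in each genotype. Ki67+ candidates divided by all candidates will give the cycling fraction. I also want numbers per organoid, since a growing tumor shrinks every other percentage.

Any candidates still cycling need a VSX2 panel, because they could be progenitors. This exclusion approach is not benchmarked, so I will seek single-cell expression data as a check. My recommendation on the reporter waits for the recount.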